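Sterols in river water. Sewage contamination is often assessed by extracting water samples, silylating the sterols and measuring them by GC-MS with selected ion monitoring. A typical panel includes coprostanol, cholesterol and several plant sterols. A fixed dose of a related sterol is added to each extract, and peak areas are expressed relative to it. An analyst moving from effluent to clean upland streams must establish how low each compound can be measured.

Begin with the analyte most like the added sterol. An analogue internal standard may contain that analyte or produce overlapping ions. Because its dose is fixed, this background can set the detection floor, which ranking compounds by stability or ion yield would miss. Run solvent alone, then internal standard alone at several doses. Analyte signal that grows with dose comes from the standard. Use the smallest dose giving precise areas, and estimate the detection limit as 3.3 times the standard deviation of replicate spiked-blank area ratios, divided by the calibration slope. If those blanks are clean, examine losses and ionisation.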